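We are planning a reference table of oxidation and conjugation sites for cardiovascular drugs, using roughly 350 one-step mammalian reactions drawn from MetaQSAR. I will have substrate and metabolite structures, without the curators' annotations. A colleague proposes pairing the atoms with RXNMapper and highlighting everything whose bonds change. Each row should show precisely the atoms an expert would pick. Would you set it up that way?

The customary shortcut is to take any atom mapper and highlight what changes, but mappers are not interchangeable. With RXNMapper, only about half of MetaQSAR reactions receive exactly the expert's sites. It sometimes pairs an existing atom with a newly added one, creating a bond change that never occurred. Its training on mostly balanced reactions is one suggested explanation.

LocalMapper and maximum common substructure alignment each get about two thirds right there. AutoSOM, which follows that alignment with chemical rules, gets over 90%, so make it your pipeline.

After standardising charges and tautomers, it classifies each pair. Additions are labelled where a new neighbour attaches, with glutathione conjugation detected first. Eliminations are labelled at the departing carbon or at the atom left behind by a departing heteroatom, and ester hydrolysis at the carbonyl carbon. The remaining, complex reactions are labelled from changes in hydrogen count, charge or environment. Symmetric positions share the label.

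Generate your table this way, and have your colleague review the complex rows before release.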